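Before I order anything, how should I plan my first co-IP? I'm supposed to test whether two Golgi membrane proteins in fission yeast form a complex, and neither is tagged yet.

Plan the tags first, since strain building takes longest, usually three to four weeks.

1. Check topology and sorting signals in PomBase and UniProt. Golgi proteins often depend on their cytoplasmic tails for localisation, so tag the end least likely to interfere.

2. Tag at the native loci, one with GFP and the other with 3xFLAG or 13xMyc, using pFA6a cassettes with different markers. Confirm growth, expression and Golgi localisation, then cross them. Keep the single-tagged strains as controls.

3. Order GFP nanobody beads, antibodies to both tags, protein G beads, blue native gels, protease inhibitors, glass beads, digitonin and DDM. Ask neighbouring labs for the plasmids.

4. Bead-beat about 50 to 100 OD units of log-phase cells in cold 50 mM HEPES pH 7.5 and 150 mM NaCl with inhibitors. Remove debris, then solubilise in 1% detergent for an hour, trying each separately.

5. Clear at 100,000 g for 30 minutes so that membrane fragments don't give false positives. Bind to 20 µl of beads for two hours and wash four times with 0.1% detergent.

6. Elute in sample buffer at 50 °C, as boiling aggregates many membrane proteins. Blot input, unbound and eluate.

A convincing result is partner recovery only when the bait is tagged, with an unrelated Golgi membrane protein left behind. Try both directions, but one suffices, since real subunits can fail in reverse. To call it a stable complex, look for native gel co-migration, with untagged cells to expose antibody background.

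If both proteins solubilise but don't co-purify or co-migrate, first lower the detergent, which can strip subunits. Results vary between complexes and labs, so check a dilution series. Then try DSP crosslinking or swap the tags.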